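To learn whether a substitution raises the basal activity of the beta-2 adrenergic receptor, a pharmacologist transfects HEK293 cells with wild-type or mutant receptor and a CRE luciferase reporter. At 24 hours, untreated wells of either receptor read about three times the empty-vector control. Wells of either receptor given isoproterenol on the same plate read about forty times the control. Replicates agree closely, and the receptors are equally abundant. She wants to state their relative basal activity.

Reporter output rises with receptor signaling until the cells reach their maximum response. When two overexpressed variants both approach that maximum, their signals converge regardless of potency, and the comparison needs an earlier harvest or less plasmid. Here, isoproterenol drives the same reporter more than ten times higher in the same cells at the same harvest. The untreated wells are far below the maximum, so a more active mutant had ample room to read higher.

The ordinary calculation follows. In this low range, signal is approximately S = B + kPa, where B is the empty-vector signal, P is receptor abundance, a is basal activity per receptor and k is a constant shared across the plate. Fold induction is F = S/B, so F − 1 = kPa/B. Because k, P and B are the same for both receptors, equal inductions imply equal values of a.

She should use the 24-hour data as they stand. Mutant induction divided by wild-type induction is about one, indicating no detectable increase in basal activity. She should report that ratio with its uncertainty, plasmid dose and harvest time.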